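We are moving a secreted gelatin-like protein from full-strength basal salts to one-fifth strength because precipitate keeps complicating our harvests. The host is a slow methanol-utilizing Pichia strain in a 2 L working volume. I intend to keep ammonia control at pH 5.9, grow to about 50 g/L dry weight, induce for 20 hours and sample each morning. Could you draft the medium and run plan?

Make one addition to the diluted recipe: 10 to 12 g of ammonium chloride in your 2 L, present from the outset.

Your old medium took up roughly 350 mM ammonium while ammonia neutralized its phosphoric acid. You can estimate this as 1.1 × phosphoric acid − KOH + ammonium from salts, all in mM. The new one will take up about 70 mM, the nitrogen content of just a quarter of your target biomass. Base additions bring in more, but the controller cannot sense a shortage. Under these conditions, a product that looks healthy one morning can be completely digested by the next.

First, combine 10.6 mL of 85% phosphoric acid, 0.4 g calcium sulfate, 7 g potassium sulfate, 5.6 g magnesium sulfate heptahydrate and 1.6 g KOH for the 2 L batch. Supply glycerol and trace salts as you normally do.

Second, add the ammonium chloride, titrate with ammonia and only then inoculate. Using 12 to 14 g ammonium sulfate would give similar nitrogen, but you would have to test that swap.

Third, replace morning sampling with sampling about every three hours, beginning at the glycerol feed. Read ammonium promptly and add more well before it runs out. Run the supernatants on reducing gels. A band that builds and then fades means the protein was made and destroyed.

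Fourth, stop at the peak of intact protein. Should losses continue while ammonium is plentiful, try less biomass and a briefer methanol phase.

Finally, expect the supplement to raise starting conductivity by around 12 mS/cm. If you capture by ion exchange, dilute or diafilter the harvest, and cut the dose only after a comparison confirms that the product survives.

The dose has not been established by controlled experiments, and the link between starvation and protease release remains a hypothesis. Your own time course will show whether it suits this protein.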